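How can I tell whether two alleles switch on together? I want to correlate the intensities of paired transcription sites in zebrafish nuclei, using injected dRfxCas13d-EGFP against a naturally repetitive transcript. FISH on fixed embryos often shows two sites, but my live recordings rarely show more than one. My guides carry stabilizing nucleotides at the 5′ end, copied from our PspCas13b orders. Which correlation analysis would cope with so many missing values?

Fix detection first, because missed sites will masquerade as silent alleles in any analysis. RfxCas13d guides run 5′-repeat-spacer-3′, the reverse of PspCas13b, so you have altered the repeat that the protein recognizes and left the spacer exposed. Order a native repeat, with 2′-O-methyl phosphorothioate on the three 3′-terminal spacer nucleotides. Protecting that end improves labeling, although harm from such nucleotides on the repeat is unproven. Test the new guide beside your old, unmodified and non-targeting guides. Correlate the allele traces once live site counts approach your FISH counts at the same stage.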